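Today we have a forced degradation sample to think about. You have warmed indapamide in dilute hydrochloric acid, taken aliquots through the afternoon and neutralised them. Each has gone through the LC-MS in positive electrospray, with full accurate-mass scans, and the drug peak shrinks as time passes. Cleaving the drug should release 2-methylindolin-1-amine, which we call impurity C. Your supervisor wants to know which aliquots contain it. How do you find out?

Your instinct is to add a proton and search at 149.1073. But this amine gives up two hydrogens very easily, possibly in the source itself, and most of its signal can land two mass units lower. You could be looking at a flat line with the compound sitting in your vial.

So first, write down two ions. Take [M+H]⁺ and subtract 2.01565 to get [M+H−2H]⁺. That gives 147.0917, your lead ion, with 149.1073 as backup. This is the step that matters most.

Second, draw a separate chromatogram for each. Begin at plus or minus 0.003 Da and adjust to your instrument's accuracy.

Third, inject fresh standard in full scan with the collision energy low, and spike some into a neutralised blank. Pick the ion whose signal-to-noise ratio is reproducibly best. The evidence for my default is narrow, so your standard has the last word. And near the detection limit, don't insist on seeing the weaker ion.

Fourth, match the retention time. If the amine oxidises in your flask to 2-methylindol-1-amine, that product protonates to exactly the same formula as your lead ion. No resolving power will tell them apart, so run both standards if you can. When the two traces rise and fall together, think oxidation after the column. When a peak stands elsewhere, think of a different compound.

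Fifth, watch the response and ion ratio across concentrations, matrices and injection order, because the degree of oxidation can drift.

Sixth, if the amine is still missing, try 145.0760, which is two more hydrogens down and could be 3-methylcinnoline. Then switch to negative mode and find the drug's other half, 4-chloro-3-sulfamoylbenzoic acid, at 233.9633. Weigh those products against the indapamide lost, which you follow by its normal [M+H]⁺. Hydrolysis can happen without any amine surviving.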